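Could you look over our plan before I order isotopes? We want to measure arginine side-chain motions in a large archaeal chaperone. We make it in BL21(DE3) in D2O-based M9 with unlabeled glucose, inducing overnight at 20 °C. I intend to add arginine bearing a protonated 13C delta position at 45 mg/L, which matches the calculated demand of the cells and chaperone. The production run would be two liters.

Hold off on ordering for 45 mg/L. Demand calculations fall short in this host, despite feedback inhibition. Even with short inductions in H2O, incorporation is sigmoidal, lagging until about 40 mg/L and topping 85% only around 80–120 mg/L. Not every group sees the same response, and overnight growth in D2O could move the threshold, so measure yours.

1. Set up small cultures under your production conditions with 40, 60, 80, 100, 120 and 160 mg/L free arginine. Weigh 1.2 times as much if it is the hydrochloride.
2. Add the label at an OD600 around 0.6, half an hour before induction.
3. Purify each sample and record 1H–13C spectra. Normalize arginine Cδ–Hδ peak heights, near 43.5 and 3.1 ppm, for protein concentration and scan count. This gives relative incorporation. Comparison with a protonated reference would be unreliable, since deuteration alters peak heights.
4. Fit a sigmoid against dose and choose the lowest concentration on the plateau.

If two liters then costs too much, cut the volume and keep that concentration.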